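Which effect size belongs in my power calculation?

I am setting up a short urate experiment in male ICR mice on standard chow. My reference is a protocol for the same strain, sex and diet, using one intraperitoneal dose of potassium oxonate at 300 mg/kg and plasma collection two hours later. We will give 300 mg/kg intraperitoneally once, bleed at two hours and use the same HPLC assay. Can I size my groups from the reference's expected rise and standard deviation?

Best answer: Yes, use those values.

Borrowing goes wrong when people use injection results to predict what a large oral dose will do. In ICR mice on standard chow, gavaging 1.5 g/kg twice daily for up to three days can leave four-hour urate close to control, and adding inosine brings it to only about 120 µM. Oral responses are hard to generalize, since a week at 250 mg/kg daily can raise urate in Kunming mice, along with kidney injury.

You are injecting, as your reference does, and you also match its strain, dose, duration, diet and sampling time. You are extrapolating nothing, so there is no reason to assume a flat response or add inosine.

Do the ordinary calculation. For 80% power at a two-sided 5% level, the number per group is about 16 × (SD/difference)². If that gives a small number, use software based on the t distribution, because the shortcut runs low. Oxonate results are mixed across labs, so confirm the rise against your vehicle controls as you normally would.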